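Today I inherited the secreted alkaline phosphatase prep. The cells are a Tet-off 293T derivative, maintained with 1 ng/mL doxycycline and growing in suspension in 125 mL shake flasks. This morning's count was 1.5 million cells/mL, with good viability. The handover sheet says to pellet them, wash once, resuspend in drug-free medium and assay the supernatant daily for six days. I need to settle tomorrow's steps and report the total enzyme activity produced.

Is there any reason to depart from the sheet? The step I would question in some 293T cultures is the wash. When these cells grow as a loosely anchored layer that must survive a week of collections, rinsing tends to reduce the total and make it erratic, probably by weakening their hold on the surface. At this doxycycline dose, I would simply change the medium on such a culture.

Mine are already floating in shake flasks. They have no layer to damage, and I recover them by centrifugation. That concern doesn't apply, and washing is a sensible way to clear the drug promptly.

I'll follow the sheet, then. I will spin at about 200 × g for five minutes, remove the supernatant, resuspend gently in warm drug-free medium and spin again. The pellet goes into fresh drug-free medium at our usual seeding density, with a count to confirm recovery and viability. Each day I'll record activity per mL and culture volume. My reported total will be the final activity per mL × final volume, plus whatever activity I removed in samples.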